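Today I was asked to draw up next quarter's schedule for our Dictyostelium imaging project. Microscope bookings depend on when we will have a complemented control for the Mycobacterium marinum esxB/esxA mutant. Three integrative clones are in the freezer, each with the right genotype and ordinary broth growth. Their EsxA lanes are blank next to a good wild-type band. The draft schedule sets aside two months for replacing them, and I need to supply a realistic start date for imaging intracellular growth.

The date hinges on whether those two months are needed, and the blot cannot tell me that. A complement of this kind can restore essentially normal growth while its EsxA stays below detection, presumably because a little protein goes a long way. Replacements might give equally blank lanes. I will plan on the frozen clones growing about like wild type.

In place of the replacement work, I will book three independent infections, each lasting about 72 hours at 25°C. All three clones go in and all get reported, with wild type and mutant at comparable loads. I will divide final fluorescence by initial fluorescence and work out (complement − mutant)/(wild type − mutant). Imaging can begin once that ratio repeatedly comes out near one, which should take weeks.

The precedent is thin, so I will keep a contingency slot, starting with thin-layer chromatography for the lipid PDIM if rescue fails. If the project later needs normal vacuole damage from this control, we must measure that separately.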